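Solids often retain molecules that they were supposed to let go. In reversed-phase chromatography, some acidic peptide can remain in the system until the next injection. Protamine reduces the loss, possibly through ion pairing, so pure standards can lose more than protamine-containing samples and distort the calibration. Unplanned retention can thus corrupt the very reference used to judge a result.

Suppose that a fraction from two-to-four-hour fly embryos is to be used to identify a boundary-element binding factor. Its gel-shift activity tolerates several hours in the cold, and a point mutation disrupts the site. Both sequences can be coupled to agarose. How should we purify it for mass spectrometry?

The reference here would be mutant DNA beads, which retain some factor despite the mutation. Excluding everything found on them could exclude the answer. Both bead types also collect enough unrelated protein to bury it. Unlike the peptide problem, this calls for removing material beforehand.

Bind twice, in opposite orders, to preclear both samples and strip the factor from the control. Add titrated poly(dI-dC), divide the fraction between equally loaded mutant and wild-type beads, and incubate cold for about an hour. Move each supernatant onto fresh beads of the other type and repeat. Wash these identically, elute with salt, and compare the active wild-type fraction with its matching control. The method has had little testing, and suits only activities that remain in the first mutant-bead supernatant, so check that by gel shift.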